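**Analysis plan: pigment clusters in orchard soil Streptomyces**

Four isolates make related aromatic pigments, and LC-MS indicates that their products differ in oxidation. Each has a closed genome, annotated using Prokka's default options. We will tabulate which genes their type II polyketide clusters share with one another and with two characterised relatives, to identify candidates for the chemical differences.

All six sequences will enter antiSMASH as unannotated FASTA, with `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. We will not supply the existing annotations, because default Prokka drops coding sequences overlapping predicted RNAs, including questionable tRNAs on the other strand. Since antiSMASH does not call genes afresh on annotated records, a conserved oxygenase could appear lost and falsely explain the chemistry.

The table will rest on protein similarity and gene order, with locus tags attached afterwards by position and strand. The frequency of such omissions is unknown, so every apparent absence will be checked with tblastn.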